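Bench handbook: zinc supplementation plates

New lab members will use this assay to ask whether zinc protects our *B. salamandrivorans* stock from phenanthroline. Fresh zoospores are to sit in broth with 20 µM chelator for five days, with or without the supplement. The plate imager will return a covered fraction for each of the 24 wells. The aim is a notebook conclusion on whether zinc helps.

1. Prepare solvent, zinc, chelator and combined wells from independent harvests. Use 100 µM ZnCl₂ from the outset, as higher doses precipitate or impair growth.
2. Test 4, 20 and 100 µM phenanthroline, because dose determines whether a benefit shows. Expect it only at 20 µM. It is known from one strain, so verify it in our stock.
3. Scan on day 5, but **keep the plate even if nothing has grown**. Zinc gives no detectable rescue during exposure, yet partly restores growth afterwards.
4. Switch each well to 1 mL of plain medium, handling all alike so that the comparison stays fair. Rescan to confirm that spores remain.
5. Scan on day 9 with matching settings. Look for developing sporangia, since precipitate also adds area.
6. Compare combined with chelator-only wells on each day, using a beta mixed model that accounts for harvest, corrected for multiple comparisons.
7. Record a lead seen only on day 9 as improved recovery. Use more chelator after equal regrowth, or less after none. If no gap emerges, record no detectable benefit under those conditions.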